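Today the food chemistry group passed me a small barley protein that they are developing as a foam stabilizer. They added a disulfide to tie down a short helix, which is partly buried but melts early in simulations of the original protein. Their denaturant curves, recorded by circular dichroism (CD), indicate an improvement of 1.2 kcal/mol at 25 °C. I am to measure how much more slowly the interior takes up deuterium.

Taking exp(ΔΔG/RT) gives nearly eightfold, but that early melting bothers me. A buried helix can still open independently. Tethering it could move the CD transition, which includes all helices, and leave the core almost untouched. I should expect a core ratio near one and regard eightfold as the probable upper limit.

Stretching the variant's time course would then waste my best sampling window. Both samples get identical times, mostly from a quarter of the original's core half-life to three half-lives, plus a few late ones. I want roughly 5% precision on rates. Quick one-dimensional NMR spectra will catch the tethered helix, where effects may be larger, and two-dimensional spectra will follow the core.

After matching conditions and checking association, I will calculate protection as PF = k_intrinsic/k_observed. In the EX2 limit, RT ln(PF_variant/PF_parent) for the best-protected amides gives the global gain.

My expectation rests on slim precedent from another protein. If the gain is small, I will test the local explanation by looking for sharper amide lines and slower proteolysis.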